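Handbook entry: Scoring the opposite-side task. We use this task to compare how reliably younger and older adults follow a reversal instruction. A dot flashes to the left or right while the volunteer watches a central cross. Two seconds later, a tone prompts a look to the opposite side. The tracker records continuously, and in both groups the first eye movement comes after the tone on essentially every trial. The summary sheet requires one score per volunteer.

1. Calculate each volunteer's percent correct and compare the groups as usual. Responses follow the dot by two seconds, so its brief pull on gaze has passed.
2. Skip curves of accuracy against cue-to-saccade time. They are needed when responses fall within a few hundred milliseconds of the cue, where averages mix reflexive glances, lapses and timing.
3. Label the score as instruction following, because errors this late mostly reflect lapses.
4. Confirm once that quicker and slower responses are similarly accurate, since error timing differs among labs.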